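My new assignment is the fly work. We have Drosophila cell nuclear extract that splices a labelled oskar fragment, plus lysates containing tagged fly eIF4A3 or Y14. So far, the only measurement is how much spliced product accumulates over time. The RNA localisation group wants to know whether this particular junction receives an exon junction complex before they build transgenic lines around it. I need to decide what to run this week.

An ordinary eIF4A3 pulldown is tempting, but it could count recruitment to spliceosomes as deposition. I want 1% Empigen BB, which dislodges that loose association. Will it ruin the Y14 sample, given that Y14 binds RNA indirectly? It shouldn't. The human eIF4A3–MAGOH–Y14 clamp stays on RNA in Empigen without crosslinking, and either bait recovers mRNA.

I'll add the baits before splicing, since they hardly swap in later, and incubate for two hours. Half of each reaction gets mild buffer, and half gets the same with Empigen during capture and every wash. After proteinase K and extraction, I'll run the RNA against 12% input. My yield is the band minus tag-only background, divided by the input band, times 0.12.

Resistant mRNA with both baits would support deposition. A stalled 3′ splice-site mutant with a 15-nucleotide first exon has no room for the complex, so its eIF4A3 signal should vanish in Empigen.

The evidence is qualitative, from one substrate family in human extracts. Before trusting a negative, I'll compare both buffers on a fly junction known to carry the complex.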